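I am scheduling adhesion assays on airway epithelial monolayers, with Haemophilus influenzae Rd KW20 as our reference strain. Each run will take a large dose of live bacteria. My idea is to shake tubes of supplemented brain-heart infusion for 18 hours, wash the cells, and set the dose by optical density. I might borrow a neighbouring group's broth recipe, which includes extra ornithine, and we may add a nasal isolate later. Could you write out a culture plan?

The change that matters most is to start the broth at pH 9.0, without the ornithine. Your strain then gives about four times as many live cells at 18 hours as it does from pH 7.5. It acidifies the medium overnight, and my bet is that the base spares cells by soaking up that acid, though they could also be growing later or for longer.

1. Autoclave and cool the broth. A convenient way to adjust it is to titrate to pH 9.0 with 1 M NaOH and then filter-sterilize. I wouldn't swear that 9.0 is the very best value, but it works.

2. Add hemin to 10 µg/ml and NAD to 2 µg/ml at the last moment, because NAD breaks down in alkali.

3. Skip the borrowed recipe. With 50 mM ornithine, wild-type Rd KW20 drops to undetectable viable counts overnight, whether it starts at pH 7.5 or 9.0. That loss depends on potE-speF, whose products turn ornithine into putrescine and raise the pH.

4. For a reasonable setup, dilute log-phase stock 1:25 into 5 ml and shake at 250 rpm and 37 °C for 18 hours.

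5. Wash the cells into assay medium and plate dilutions to establish the live dose. Optical density alone would count dead bacteria as part of it.

6. Include cells grown from pH 7.5 in your first assay, at a matched live dose. If the alkaline start alters adhesion, return to near-neutral broth, and harvest earlier if counts decline overnight.

For the nasal isolate, pH 9.0 is only my first try. Give both broths equal inocula on three different days, record pH and viable counts in early stationary phase and at harvest, and switch only if the alkaline cultures keep winning at harvest. For Rd KW20, make up the first batch at pH 9.0.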